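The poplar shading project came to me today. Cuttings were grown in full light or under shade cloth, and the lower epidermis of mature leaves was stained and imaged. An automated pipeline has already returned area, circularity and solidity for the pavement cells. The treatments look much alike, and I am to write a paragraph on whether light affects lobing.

An automated shape table describes only the cells that were successfully segmented. If the biggest, most convoluted ones drop out, a treatment that adds lobes can look inert, although one that removes them would show. Comparing the columns more carefully won't bring those cells back. Support for this is limited to Arabidopsis, so I have to find out whether it happens here.

I'll start by laying the outlines over the images and tallying missed or split cells per treatment. The essential job comes next, which is to code the filenames and trace in ImageJ every whole, focused cell along a corner-to-corner line, whatever the pipeline made of it.

From those outlines I need area, circularity (4π × area / perimeter²) and solidity (area / convex hull area). A line catches large cells more often, so a greater mean area alone proves little. Are the missed cells in my sample more lobed than the detected ones? If so, or if the methods disagree on the shade effect with plants as replicates, my paragraph uses the tracings. Saying that light makes no difference requires their confidence interval to rule out a meaningful change.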